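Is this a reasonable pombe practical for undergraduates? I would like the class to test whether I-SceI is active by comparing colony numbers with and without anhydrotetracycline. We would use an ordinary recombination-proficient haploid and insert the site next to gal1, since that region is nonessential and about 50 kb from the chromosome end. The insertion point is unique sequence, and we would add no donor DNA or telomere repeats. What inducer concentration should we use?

Use 9 μM, but put the site in the lys1 5′ UTR. The location matters far more than the dose.

Next to gal1, your students would get nearly as many colonies with inducer as without, even with efficient cutting, and would conclude that the enzyme does nothing. The precautions you list do not prevent this. Surviving cells shed about 20 kb inward from the break, where a DUF999 repeat becomes joined to another copy. That recombination is the best current explanation for their survival.

The lys1 site is 10 kb from the chromosome I centromere, and cutting it greatly reduces survival. Have each group spread equal numbers of cells on plates with and without inducer, then divide the first count by the second. Give them a no-enzyme strain and a no-site strain to treat the same way. Tell them that roughly a quarter of cells can still form colonies, so that they do not mistake those for a failed experiment.

Build the class strain at lys1, and have them look for a sharp drop that needs both enzyme and site.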